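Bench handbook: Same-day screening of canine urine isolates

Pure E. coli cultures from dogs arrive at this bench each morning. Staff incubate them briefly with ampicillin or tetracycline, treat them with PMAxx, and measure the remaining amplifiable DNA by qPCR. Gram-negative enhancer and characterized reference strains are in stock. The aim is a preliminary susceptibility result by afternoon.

1. For each antibiotic, test exposed and unexposed resistant and susceptible references with no dye, PMAxx, and PMAxx plus enhancer. Enhancer can silence ampicillin-exposed resistant cells, mimicking susceptibility.
2. Adopt the condition that preserves the exposed resistant signal and suppresses the susceptible one. Expect to omit enhancer for ampicillin but need it for tetracycline, where susceptible cells otherwise look resistant.
3. Run both exposed references every time, because live and heat-killed controls miss these errors. If either fails, record "indeterminate" and repeat.
4. Verify against broth microdilution, because supporting evidence is limited.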